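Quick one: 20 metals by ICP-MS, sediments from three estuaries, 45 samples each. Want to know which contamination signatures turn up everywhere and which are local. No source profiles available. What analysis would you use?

I'd fit the estuaries jointly using common and cluster-specific simultaneous component analysis, with each estuary as its own cluster. Pooling can hide local signatures, while matching separate PCAs at 0.95 congruence often misses shared ones, because each absorbs its own noise and rotation can mix shared with local.

1. Drop metals that are mostly below detection, impute the remaining nondetects and log-transform.
2. Regress each metal on log Al or Li within each estuary and use standardised residuals. Otherwise grain size will probably be your main shared signature.
3. Choose the number of components by parallel analysis (psych in R), probably two to four.
4. Force none, one and so on up to all components to have identical loadings everywhere, using a short alternating least squares script. Keep as many shared as cost little explained variance, then varimax-rotate shared and local sets separately.
5. Bootstrap about 1,000 times, since 45 samples is modest and one hotspot can create a component. Compare neighbouring splits too, as reliability with three groups is uncertain and similar local signatures can pass as shared.
6. Map the scores against outfalls, harbours and tributaries, and check enrichment factors against local background. These help separate contamination from geology and catch uniform enrichment, which PCA misses. Sources that vary together may blur, since shared and local scores must be uncorrelated.

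If you also need each source's contribution, use positive matrix factorisation (EPA PMF) on untransformed concentrations with their uncertainties. It needs no source profiles, but pool all 135 samples for stability and then compare contributions by estuary.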